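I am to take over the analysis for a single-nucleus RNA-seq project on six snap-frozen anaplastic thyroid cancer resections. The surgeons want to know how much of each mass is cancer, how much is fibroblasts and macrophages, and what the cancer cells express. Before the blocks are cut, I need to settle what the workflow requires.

I should admit nuclei with up to 50% mitochondrial UMIs and find out what they are before deleting any. My habit is 5%, since nuclei have no mitochondria. But some tumors of this type put most of their nuclei into one high-mitochondrial cluster, despite intact RNA and respectable gene counts. It holds microenvironment nuclei alongside epithelial-derived ones, which are probably malignant and can be rare elsewhere. My habit could leave the surgeons with a census missing much of the cancer.

First, I'll choose tissue with an RNA integrity number of 7 or more. Once it is sequenced, I'll correct ambient RNA and take out doublets.

Second, I'll leave my UMI and gene thresholds alone and move only the mitochondrial limit. I know 50% holds on to the cluster, although there is no comparison with stricter values to show it is the best number.

Third, I'll run SCTransform with mitochondrial percentage regressed out, then cluster. The group can survive regression, so seeing it again won't be grounds for removal.

Fourth, I'll subcluster that group and assign lineages from several markers each. Thyroglobulin alone won't do, because ambient transcripts can make other cells look thyroid-derived. A single mesenchymal marker won't do either, because anaplastic cells can resemble fibroblasts. Either mistake would go straight into my proportions.

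Fifth, I'll inspect each subcluster's gene counts and intronic reads. It counts as debris only if both are low and it has no clear lineage.

What should I call the ones that remain? Cell death in the tumor might explain the signal, but so might living tissue rich in mitochondria, so "dying" would claim too much. A tight filter risks real nuclei in either case. I'll label them high-mitochondrial and count them under their assigned lineages.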